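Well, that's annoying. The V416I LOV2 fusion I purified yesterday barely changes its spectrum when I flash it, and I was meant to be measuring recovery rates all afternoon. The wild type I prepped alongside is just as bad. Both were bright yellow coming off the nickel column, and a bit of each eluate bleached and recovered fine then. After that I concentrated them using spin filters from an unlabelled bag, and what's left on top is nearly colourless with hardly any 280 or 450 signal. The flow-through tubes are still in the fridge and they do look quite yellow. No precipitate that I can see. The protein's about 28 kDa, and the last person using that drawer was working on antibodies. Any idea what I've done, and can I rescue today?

Your protein is very likely in the flow-through. Those filters were probably 100 kDa ones for antibodies, which would let 28 kDa through.

Take a spectrum of each flow-through, flash it and rescan. A peak near 447 nm with shoulders that bleaches and recovers means intact LOV2, whereas free flavin won't cycle like that. Test wild type first, since it recovers in a few minutes and V416I takes roughly ten times longer.

If A450 is around 0.1 or more, measure rates directly, as they don't depend on concentration. Otherwise, concentrate in a labelled 10 kDa filter. Either way, desalt first if the elution imidazole is still there, because it greatly speeds recovery. Keep the samples dark, give V416I time to reset, and you should still get your afternoon.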